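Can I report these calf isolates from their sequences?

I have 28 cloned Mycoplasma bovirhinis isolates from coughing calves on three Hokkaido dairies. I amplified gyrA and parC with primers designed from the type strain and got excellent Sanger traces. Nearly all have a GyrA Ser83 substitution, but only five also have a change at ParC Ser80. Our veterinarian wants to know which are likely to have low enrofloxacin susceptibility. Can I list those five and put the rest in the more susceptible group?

Hold off on the other 23. Most Japanese M. bovirhinis isolates surveyed carry a divergent homolog, parC′, usually alongside parC, and the Ser80 change often occurs only there. Your primers can miss it while giving a perfect wild-type trace from ordinary parC. You could be overlooking about half of your mutants.

Find parC′ in field-isolate genomes using tblastn with ParC and genetic code 4. Its protein is roughly three-quarters identical to ParC. Design separate primer pairs spanning codons 67–87 (E. coli numbering), with their 3′ ends on flanking differences between the homologs, and verify them by sequencing products from an isolate carrying both. Then run gyrA, parC and parC′ separately on all 28.

Predict low susceptibility for a GyrA Ser83 change plus a Ser80 change in either homolog. Predict higher susceptibility only if every homolog present is wild type. If neither amplifies, the test is invalid.

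The evidence for parC′ is associative, so measure minimum inhibitory concentrations for some isolates from each group, including parC′-only mutants, and for any other combination.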